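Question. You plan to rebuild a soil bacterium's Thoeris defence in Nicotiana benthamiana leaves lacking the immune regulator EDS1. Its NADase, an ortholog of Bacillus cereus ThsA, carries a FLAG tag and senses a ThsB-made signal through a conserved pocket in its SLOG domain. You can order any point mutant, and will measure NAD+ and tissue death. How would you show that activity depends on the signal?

Model answer. ThsB products might be feared to trigger the plant's own EDS1 pathway, but these leaves lack it.

The harder issue is that the obvious control, a broken sensor, assumes that one function can be removed alone. Functions often share parts. Deleting a noncoding locus, for instance, can also remove transcription stop signals, and the resulting readthrough may make the locus look like a regulator of its neighbours.

Here the pocket could have a second job. In B. cereus ThsA, the SLOG domain appears to restrain the enzyme, because the pocket mutant R371A depletes NAD+ and kills leaves without ThsB. If this ortholog behaved likewise, a signal-dependent system would seem not to need its sensor. That is only a suspicion, since orthologs differ.

I would therefore compare wild-type enzyme plus active ThsB with wild-type enzyme plus catalytically dead ThsB. Any pocket mutant would count as a possible gain-of-function allele until expressed alone in these leaves, beside unstimulated wild type and a catalytically dead enzyme. I would confirm comparable protein levels, measure NAD+ at about 40 hours and score death at days five to six, calling it signal-blind only if its basal activity is not raised and active ThsB adds nothing.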